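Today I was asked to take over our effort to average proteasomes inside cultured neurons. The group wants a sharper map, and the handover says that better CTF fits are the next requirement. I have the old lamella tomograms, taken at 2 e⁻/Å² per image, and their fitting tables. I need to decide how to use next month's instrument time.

My first booking should be for thinner milling. Raising exposure anywhere up to about 9 e⁻/Å² would improve the scores, yet untilted fits would end at much the same resolution, since that limit goes with local thickness. I'll measure each old tomogram's thickness, plot the fitted resolution of its lamella-normal view against it, and choose a milling target from the trend, provisionally 180 nm or less. The benefit is inferred from correlation, so I'll make sure the new lamellae are thinner and their fits extend further before counting on a sharper map.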